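A hasty reader, seeing chloroquine-treated immune cells stimulate T cells normally with a ready-made peptide, would declare their antigen display intact. Yet the drug can deplete the display molecules. Abundant peptide probably saturates the response anyway.

Biochemists face something similar with APC, a protein that helps mark β-catenin for disposal. At full kinase activity, so much gets marked without APC that its variants seem alike. Both tests are too easy to register a partial loss.

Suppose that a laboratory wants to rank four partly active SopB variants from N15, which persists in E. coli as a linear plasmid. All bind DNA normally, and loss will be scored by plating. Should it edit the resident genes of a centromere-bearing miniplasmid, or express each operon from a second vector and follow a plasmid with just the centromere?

Inheritance here corresponds to the T cell response or the marked protein, and could make poor variants seem sound. In the related mini-F plasmid, expressing partition genes alongside their centromere does just that, even from a constitutive promoter. The cause is unknown, and simply supplying less, as one would with peptide, can narrow the differences.

What works in mini-F is separate supply, which enlarges slight effects to hundreds of times the normal loss. N15 needs its own check. Build the second design with a compatible low-copy vector and no killing system, adjust expression until wild type stabilizes fully, and select only for that vector. Run the edited plasmids alongside to learn whether the differences really widen.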